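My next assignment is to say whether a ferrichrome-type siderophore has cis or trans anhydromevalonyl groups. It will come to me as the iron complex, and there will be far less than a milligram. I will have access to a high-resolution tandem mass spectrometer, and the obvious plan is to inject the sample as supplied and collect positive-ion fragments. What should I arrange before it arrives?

Above all, I need to get the iron out. The complexes don't seem to differ in the way the free ligands do, and NMR is beyond this amount. I'll use 8-hydroxyquinoline on the aqueous complex for 30 minutes at 60 °C, extract five times with chloroform, and clean up the water layer by C18 HPLC. With recovery uncertain, I'll risk only a portion first.

I also need desferrirubin and desferrirhodin, so that I can fragment all three [M+H]⁺ ions identically at a resolving power of 100,000. Desferrirubin, the trans isomer, readily loses an internal hydroxyornithine, 130.074 Da, which I must separate from acyl plus water at 130.063 Da. Cis desferrirhodin mostly loses acyl groups in steps of 112.052 Da. Trans compounds lose those too, so a cis call also requires little hydroxyornithine loss.

The evidence covers only that pair and trans epichloënin A on one instrument, and a match won't exclude mixed chains. If my standards clearly differ and the sample follows one, I'll assign it provisionally. Failing that, I'll request enough material for NMR.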